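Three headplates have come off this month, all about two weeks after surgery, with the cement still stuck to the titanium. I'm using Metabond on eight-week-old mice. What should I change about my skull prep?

With the cement still on the titanium, the bond is failing at the bone, most likely because of leftover periosteum or moisture. I'd make these changes, in order of importance:

- Remove all periosteum, since tissue regrows under the cement. Scrape beyond the whole footprint, lightly crosshatch with a scalpel and rinse with saline.
- Stop all oozing, especially at the sutures, and air-dry until the bone is matte.
- Apply the green dentin activator for about 10 to 30 seconds, then rinse and dry again. Skip peroxide, which can weaken resin bonding.
- Mix in a chilled dish, using four drops of base, one of catalyst and two level scoops of powder. Apply while runny, and allow ten minutes undisturbed.
- Cover as much bare skull as possible, avoiding muscle. Keep Vetbond to the skin edges so the Metabond contacts bone.

Check the undersides of the detached plates. A soft film or blood points to cleaning and drying, clean smooth cement to poor etching or late application, and crumbly cement to the mix or old catalyst. Pus or soft bone suggests infection and needs your vet, while attached healthy bone suggests overthinning or excessive force.

If plates still loosen, add a thin layer of light-cured adhesive such as OptiBond first. Allow a week before head fixation and habituate gradually, checking that the clamps don't twist the plate.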